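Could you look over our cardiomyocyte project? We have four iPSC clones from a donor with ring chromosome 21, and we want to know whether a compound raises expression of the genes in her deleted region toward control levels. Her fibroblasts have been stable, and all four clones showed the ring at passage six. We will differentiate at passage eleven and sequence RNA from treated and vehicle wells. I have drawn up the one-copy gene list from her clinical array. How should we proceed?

Your RNA will come from descendants of cells that copied a ring many times. Sister chromatid exchange can make rings interlock or become dicentric, so they break, rearrange or vanish. Stable fibroblasts and ring-positive spreads cannot exclude large changes, which makes your gene list provisional.

Above all, extract DNA alongside RNA from each clone's treated and vehicle harvests. Run SNP copy-number arrays and compare them with her clinical profile. After calibrating on regions of known dosage, convert each log2 ratio L with C = 2 × 2^L. Keep a gene on a sample's one-copy list only if C is within noise of one. Treat fractional values as continuous, and note gains separately.

Look especially for two copies of chromosome 21 with no heterozygosity. Those cells have replaced the ring with a second normal homologue. If your compound favors them in a mixed culture, expression could rise without any gene being activated. Check for trisomies 12 and 17 as well.

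If the arrays contradict your passage-six karyotypes, use the arrays. Then estimate the treatment effect within clones, accounting for measured dosage.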